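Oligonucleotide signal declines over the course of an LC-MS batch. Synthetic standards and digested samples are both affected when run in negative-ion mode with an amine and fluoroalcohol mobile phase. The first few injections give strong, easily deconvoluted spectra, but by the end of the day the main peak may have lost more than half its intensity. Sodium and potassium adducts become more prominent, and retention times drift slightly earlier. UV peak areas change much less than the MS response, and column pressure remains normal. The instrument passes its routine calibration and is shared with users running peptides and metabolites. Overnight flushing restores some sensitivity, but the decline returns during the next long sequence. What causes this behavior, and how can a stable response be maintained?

The likeliest cause is sodium and potassium accumulating in the LC path and dividing the signal among adducts, compounded by mobile phase aging. Steady UV areas argue against sample loss.

1. Metals leach from glass and arrive with samples or other users' buffers. Use dedicated plastic bottles, MS-grade reagents and a dedicated column, and desalt digests. With the column removed and MS disconnected, flush with 0.1% formic acid in water and methanol, then water. A brief acidic wash between injections also helps if the column tolerates it.
2. Amine evaporation and aging reduce ion pairing, explaining the earlier retention. Prepare eluents daily and keep them capped. A usual starting point is 15 mM triethylamine with 100 to 400 mM HFIP.
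3. Source fouling reduces overall transmission. Clean the inlet and divert the early salt peak to waste.

To distinguish these, reinject a standard once the response has fallen, and sum its unadducted and adducted signals. A preserved total implicates metals. Then change only the mobile phase. Prompt recovery implicates the eluent, while recovery only after acid washing points to the LC path. If neither helps, clean the source.

Run a standard every ten injections and wash when it drops by about 20%. For quantitation, add an internal standard oligo, or use UV for resolved peaks.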